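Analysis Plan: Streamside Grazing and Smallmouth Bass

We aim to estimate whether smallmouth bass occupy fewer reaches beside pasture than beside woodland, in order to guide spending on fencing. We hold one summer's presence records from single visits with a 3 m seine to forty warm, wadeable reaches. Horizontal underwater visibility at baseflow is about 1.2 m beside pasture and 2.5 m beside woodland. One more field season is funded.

The grazing effect will be estimated from new snorkel surveys in both groups of reaches. Seine detection declines with clarity, so the existing catches could suggest a loss of bass beside pasture where none has occurred. We will not retain the seine as the main gear at the cloudier sites. Snorkeling often finds bass two to three times as frequently, and can remain better at around 1 m of visibility.

Each 150 m reach will receive at least two daylight surveys, moving upstream at about 2 m per minute. Because evidence from other regions is limited, some reaches in each group will also be seined after snorkeling.

In the occupancy model, logit occupancy will depend on land use. Logit detection will depend on method, clarity, depth, depth squared, velocity and temperature, with clarity and depth effects varying by method. Reaches will get extra visits where (1 − p)^k, the chance of missing resident bass in k independent visits at detection p, remains high. Fencing advice will rest on the land-use coefficient and its interval.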